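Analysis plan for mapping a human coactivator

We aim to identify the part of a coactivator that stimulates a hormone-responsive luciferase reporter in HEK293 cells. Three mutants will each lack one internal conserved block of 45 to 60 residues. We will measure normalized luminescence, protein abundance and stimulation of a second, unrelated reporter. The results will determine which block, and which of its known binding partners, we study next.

A block whose removal preserves stimulation will be classed as dispensable in this assay. A loss will be recorded only as an inactive mutant, even with normal abundance and second-reporter activity, because large deletions can inactivate intact adjoining segments. The evidence for this comes from one adenoviral E1A activity in reporter assays in one cell line, and we will not presume our coactivator exempt.

Each loss will trigger three experiments.

1. Deletions of 10 to 25 residues will span the block and both flanks without gaps, alongside wild type and empty vector.

2. Tagged truncations from either end will test for activity of unchanged specificity without the block.

3. Inactivating small deletions, particularly between domains, will receive length-matched scrambled or unrelated inserts, scored separately on each reporter. Rescue will suggest spacing, while failure despite normal expression and localization will suggest sequence dependence.

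We will assign activity to a flank if only a flanking deletion fails and a working fragment lacking the block contains that flank. If no such fragment works, we will leave the assignment open and seek support from the internal deletions and inserts before choosing a partner.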